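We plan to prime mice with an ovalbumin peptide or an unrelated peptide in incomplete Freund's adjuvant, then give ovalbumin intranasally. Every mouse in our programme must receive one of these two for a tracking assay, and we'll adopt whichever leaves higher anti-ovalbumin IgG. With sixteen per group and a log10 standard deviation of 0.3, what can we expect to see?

You can expect to detect a twofold difference, if there is one, about 80% of the time. I can't predict the winner.

Both groups receive something potentially active, so a gap won't reveal which one moved. That misleads when either is treated as the baseline. An unrelated peptide can lower the later antibody response about threefold, making useless priming look helpful.

Your mice, however, must get one peptide or the other. Whether the ovalbumin peptide raises titers or its rival lowers them, you would choose the same one, and an adjuvant-only group couldn't change that. Run the two groups, compare mean log10 titers with a confidence interval, and adopt the higher if they separate.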